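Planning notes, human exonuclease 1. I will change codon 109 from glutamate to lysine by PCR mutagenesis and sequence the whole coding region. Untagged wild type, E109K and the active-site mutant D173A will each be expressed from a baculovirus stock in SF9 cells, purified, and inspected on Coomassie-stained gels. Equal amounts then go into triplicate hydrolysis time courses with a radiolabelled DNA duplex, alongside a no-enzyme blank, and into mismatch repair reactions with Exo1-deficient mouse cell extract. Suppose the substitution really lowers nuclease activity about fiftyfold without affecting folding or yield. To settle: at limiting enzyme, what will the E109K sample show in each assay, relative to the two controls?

Comparing equal amounts of protein is a method built for soluble, purified enzymes. It relies on similar folded fractions and on the activity belonging to the visible band. Folding and yield are unaffected here by assumption, but Coomassie staining cannot exclude traces of Sf9 nuclease. Contamination at 2% of wild-type activity would double the E109K signal, although hiding the defect would take far more. D173A, purified the same way, should reveal such background, which the blank cannot.

The repair assay also relies on Exo1 being rate limiting. Excess enzyme could let a weak mutant restore repair, but limiting enzyme removes that concern. Exo1-independent repair in the extract adds a low baseline to every sample, which can obscure slight residual activity without concealing a fiftyfold loss.

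E109K should therefore hydrolyse the duplex at roughly 2% of the wild-type initial rate, with product accumulating slightly above D173A and the blank at later times. In mismatch repair, wild type should clearly restore activity, while E109K should give little rescue and will probably be indistinguishable from D173A at the extract's baseline.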